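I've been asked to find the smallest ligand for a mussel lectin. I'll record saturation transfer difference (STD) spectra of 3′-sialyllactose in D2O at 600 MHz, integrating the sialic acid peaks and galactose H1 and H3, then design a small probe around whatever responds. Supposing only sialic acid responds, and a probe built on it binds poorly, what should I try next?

My design would treat everything unseen as unused. But when detection has a condition of its own, real activity can fail that condition and vanish. Young brain organoids can look unable to activate thyroid hormone when only their medium is sampled, possibly because the product is retained or destroyed, although disrupted tissue shows the enzyme.

Galactose H1 and H3 are my medium samples: convenient, but perhaps away from the action. Galactose can bind through O4 and C6, whose nearby protons are lost in spectral crowding. I might have trimmed off about 30% of the interface.

Even a silent linkage proton doesn't make galactose dispensable. Before redesigning the probe, I'll compare 3′-sialyllactose, 6′-sialyllactose and sialic acid's α-methyl glycoside, using 2 mM ligand, 30 µM lectin and 2 s saturation at 285 K. If all bind, I'll look at the probe's attachments. If only the parent does, I'll restore the α2,3-linked galactose and confirm by competition.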